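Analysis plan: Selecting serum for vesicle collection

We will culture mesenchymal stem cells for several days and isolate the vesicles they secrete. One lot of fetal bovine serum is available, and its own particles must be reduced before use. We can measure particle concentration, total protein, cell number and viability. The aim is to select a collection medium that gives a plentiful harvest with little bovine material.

Serum loses protein whenever it loses particles, and how much depends on the treatment. Ultrafiltration at 100 kDa takes close to nine tenths of the protein, along with much growth factor activity. Stem cells can then remain viable yet divide slowly, even with the serum raised from 5% to 10%. Ranking treatments by particle removal would hide this cost.

We will therefore begin with polyethylene glycol (PEG) precipitation, which should clear a similar share of particles and spare about half the protein. Each 40 mL of serum will receive 10 mL of sterile 50% w/v PEG 6000, stand overnight at 4°C, and be centrifuged for 30 minutes at 1,500 × g. The supernatant will be sterile-filtered and make up 5% of the medium.

Because support for this recipe is narrow, our deciding endpoint will be proliferation over the full collection period. The reference will be 4% untreated serum, which matches the dilution. We will also report percent particles removed divided by percent protein lost. Yield will be the conditioned-medium count minus that of identically processed cell-free medium. Functional assays will include this blank and a PEG-only control.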